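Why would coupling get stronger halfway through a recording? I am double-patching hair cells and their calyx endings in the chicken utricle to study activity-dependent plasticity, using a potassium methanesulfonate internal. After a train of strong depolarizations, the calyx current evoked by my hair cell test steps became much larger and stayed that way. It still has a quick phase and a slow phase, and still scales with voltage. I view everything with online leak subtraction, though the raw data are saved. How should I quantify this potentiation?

First establish that the hair cell seal survived the train. Without it, your test steps can drive K+ out of the pipette and onto the calyx. That produces a quick and a slow current that scale with voltage, so those features cannot establish transmission.

Pull up the raw presynaptic traces from before and after the increase, since they carry the most weight. An attached cell has membrane capacity transients, best seen with ±10 mV pulses around −100 mV, plus nonlinear activation and tail currents. A bare electrode gives nearly square currents, and its offset-corrected current-voltage plot runs straight through zero. Slow growth during large steps can occur even then, so don't mistake that for gating.

Now see whether the calyx jumps became symmetric at the start and end of the step. Also fit the relaxation from a +10 mV pulse to the calyx itself. Agreement with the evoked time constant, to around 10%, supports an artifact.

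Drop any failed sweeps before calculating an after/before ratio. These signatures come from limited mouse recordings, so compare them with your own clearly intact pairs.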